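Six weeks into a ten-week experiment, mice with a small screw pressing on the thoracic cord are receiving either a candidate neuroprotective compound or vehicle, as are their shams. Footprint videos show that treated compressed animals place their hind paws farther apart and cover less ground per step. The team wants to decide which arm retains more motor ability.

Compression disturbs both motor and sensory pathways. Weakness produces short, broad steps, but so does protecting painful paws. A compound that preserves strength while increasing pain can therefore finish last on footprints.

It follows that each gait session needs von Frey and tail flick measurements. It also follows that ability should be judged with the paws unloaded, so calculate swimming distance over time relative to matched shams. Add rotarod only at week ten, because earlier training could itself be therapy. Better performance despite hypersensitivity points to guarding. That inference is lightly supported, so refilm after a non-sedating painkiller.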